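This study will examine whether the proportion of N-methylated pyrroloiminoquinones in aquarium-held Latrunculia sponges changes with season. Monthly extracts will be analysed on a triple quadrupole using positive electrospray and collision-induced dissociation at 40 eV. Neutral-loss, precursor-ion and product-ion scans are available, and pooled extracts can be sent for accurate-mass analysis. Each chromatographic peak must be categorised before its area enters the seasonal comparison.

Categories will depend on precursor formulas and core fragments. Neutral-loss scans at 15 or 16 Da will not determine them, because methyl-free pyrroloiminoquinones can also release •CH₃ and CH₄, apparently by core rearrangement. Changing the mass analyser does not remove that chemistry.

1. Because the markers are unvalidated, we will first confirm that they distinguish makaluvamine I (methyl-free) from A (N-methyl) on this instrument.

2. We will scan for precursors of the unmethylated and methylated fragment pairs, m/z 188 and 202 for makaluvamines and 145 and 159 for tsitsikammamines, adding 78 per retained bromine.

3. Full product spectra will support class membership through HCN and CH₃NO losses or m/z 211, respectively. Bias-corrected accurate masses will supply formulas.

4. A CH₂ increment in both formula and core fragments, or an N-methyl reference match, will count as putative N-methyl after review for O-methyl, S-methyl and side-chain carbon. Corresponding methyl-free evidence will count as putatively unmethylated, regardless of methyl loss.

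5. Remaining peaks, including discorhabdins without reference matches, will be reported separately as unassigned.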